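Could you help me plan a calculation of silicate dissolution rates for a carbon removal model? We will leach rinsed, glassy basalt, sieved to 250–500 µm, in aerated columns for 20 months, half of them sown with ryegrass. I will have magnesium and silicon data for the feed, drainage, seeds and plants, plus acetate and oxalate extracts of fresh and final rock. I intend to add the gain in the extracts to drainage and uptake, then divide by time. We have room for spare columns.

That sum could give you a rate that is far too low, or even negative. Both reagents dissolve some of the original rock, and glassy basalt of this size gives up more to them before 20 months of leaching than afterwards, despite rinsing. Your expected gain would enter the sum as a loss. With extracts generally around ten times drainage and biomass together, a 10% movement in the baseline can be as large as everything else you measure.

1. Set up replicated planted and unplanted columns on one feeding schedule, with spares to sample early.

2. Extract triplicates with reagent blanks at the start, after a few months and at month 20. One workable procedure is to shake 1 g in 40 mL of 0.2 M ammonium acetate, pH 4.5, for 60 minutes, then the pellet in 40 mL of 0.2 M ammonium oxalate, pH 3.0, for 2 hours, both at room temperature. Centrifuge each extract at 4700 rpm for 20 minutes and filter at 0.45 µm.

3. If yields decline, abandon fresh rock as a fixed baseline. Your first option is to compare planted with unplanted columns of the same age. That can indicate how ryegrass shifts the pools, but it supplies no absolute amount to put in a rate.

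4. If yields hold or climb, new products could still be covering a loss. Treat the difference as product only with separate grounds for thinking that the original rock's contribution is constant or negligible. Otherwise, call it a net change in extractability.

5. On either branch, examine grain surfaces before saying that secondary phases formed.

6. For each element, calculate (cumulative drainage + plant content − feed and seed inputs)/(rock mass × time).

Give the modellers that last figure as a minimum release rate, and list the acetate-extractable and oxalate-extractable pools separately.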